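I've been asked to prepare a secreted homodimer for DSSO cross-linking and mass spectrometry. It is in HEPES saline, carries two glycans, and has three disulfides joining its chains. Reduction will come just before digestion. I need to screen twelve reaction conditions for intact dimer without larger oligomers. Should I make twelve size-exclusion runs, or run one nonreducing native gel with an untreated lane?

Buffer amines consuming the reagent would be the usual worry, but HEPES has no primary amine.

What gives me pause is judging an assembly after modifying it and dragging it through a gel. Handling can break weak associations and make them look absent. Some DSSO-treated complexes split during native electrophoresis despite being whole in solution, possibly because modification weakens a contact without bridging it. Those need size exclusion before anyone discards them.

That requires halves held together only noncovalently, however. My chains are joined by disulfides, which neither DSSO nor a nonreducing gel will cleave, so the gel can't manufacture free monomers.

I'll use the gel. I'll quench all twelve reactions, load equal amounts beside untreated protein, and choose a condition giving a clean dimer band with nothing larger. That sample can go straight to reduction and digestion.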